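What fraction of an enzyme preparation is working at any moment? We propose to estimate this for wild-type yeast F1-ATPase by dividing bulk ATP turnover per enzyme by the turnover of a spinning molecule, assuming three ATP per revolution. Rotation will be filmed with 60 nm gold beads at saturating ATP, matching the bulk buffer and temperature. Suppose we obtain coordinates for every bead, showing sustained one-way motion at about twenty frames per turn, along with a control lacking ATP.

The usual approach times angles on hand-picked circles, which in this system gives a maximum speed about 20% below the spectral value. Since active fraction equals bulk turnover divided by 3f, where f is revolutions per second, the fraction comes out about 25% higher.

To obtain f, write a bead's centered position as

z(t) = x + iy = r exp(2πift) + noise.

When noise rivals the radius r, the track crosses the center and angle counting loses turns. Adding blurry beads therefore cannot rescue that method.

In the two-sided power spectrum of z, however, rotation concentrates at frequency f on the forward side, while directionless noise contributes equally to both sides on average. Subtracting reverse power R from forward power F leaves the rotation peak, and a fitted Gaussian's center gives f.

The same asymmetry identifies rotors. Remove pairs and jumping tracks, then calculate sum(F − R)/sum(F + R) above the drift band. Start by requiring 0.15 overall, 0.2 while spinning, and a Gaussian holding at least 80% of the difference area. Estimate false positives from the control.

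The resulting mean is more precise, although its absolute accuracy remains unsettled. Divide bulk turnover by three times this spectral mean.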